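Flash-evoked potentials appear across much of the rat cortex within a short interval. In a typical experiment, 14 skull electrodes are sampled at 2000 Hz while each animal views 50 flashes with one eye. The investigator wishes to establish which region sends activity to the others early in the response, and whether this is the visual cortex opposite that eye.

Such recordings are best analyzed by applying the General Linear Kalman Filter to individual epochs. A simultaneous fit to every epoch looks economical, but kilohertz sampling combined with adaptation constants around 0.02 lets it follow noise. It may match the waveforms closely and still miss the sender.

Choose enough lags to span the longest delay, such as 14 for 7 ms, and set both constants between 0.02 and 0.05. For every epoch, transform the lag matrices A_r into A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/Fs), where Fs is the sampling rate. Squared partial directed coherence from j to k equals |A_kj|² / Σ_m |A_km|². Average it over epochs and the chosen band. The candidate driver has the largest total outflow.

The price of averaging separate fits is a later peak. When latency is essential and timescales are known, fit jointly after antialiased downsampling to about 500 Hz, reducing the order in proportion.

Because these guidelines rest on sparse evidence, confirm that the driver persists across animals and modest changes of settings.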